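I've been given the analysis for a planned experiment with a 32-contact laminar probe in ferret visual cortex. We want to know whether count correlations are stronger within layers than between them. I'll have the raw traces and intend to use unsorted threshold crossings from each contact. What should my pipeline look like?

I'll whiten the traces across contacts before setting any threshold. That means decomposing the high-passed background covariance into EΛEᵀ, regularizing near-zero eigenvalues, applying EΛ^(−1/2)Eᵀ, and only then detecting at 6σ.

Plain thresholding on macaque V1 Utah arrays gives many crossings within ±0.5 ms of each other and higher correlations than whitened data do. Something similar here could pass for laminar organization. That's unproven for our probe, so I'll check for coincidences above a baseline jittered by a few milliseconds. My first layer comparison will use whitened crossings.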